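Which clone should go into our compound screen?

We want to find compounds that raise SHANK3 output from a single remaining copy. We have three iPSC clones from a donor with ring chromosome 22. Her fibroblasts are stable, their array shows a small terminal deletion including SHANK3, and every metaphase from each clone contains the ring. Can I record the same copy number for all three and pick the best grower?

Measure each clone first. Rings in iPSCs can lose or duplicate large segments even when the fibroblasts are stable and every metaphase shows a ring. Banding barely resolves ring content, and the donor array predates reprogramming. Cells can also replace the ring with a second normal homologue, restoring two SHANK3 copies.

Run a SNP copy-number array on the harvest you plate for screening, and compare it with the donor's. Convert each segment's log2 ratio L to copies with C = 2 × 2^L. Choose a clone that still matches, and retest later batches.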